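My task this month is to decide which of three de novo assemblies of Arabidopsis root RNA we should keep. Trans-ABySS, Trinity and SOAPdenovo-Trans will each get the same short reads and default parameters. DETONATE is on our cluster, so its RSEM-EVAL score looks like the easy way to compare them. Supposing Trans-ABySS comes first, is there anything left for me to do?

Assemblers piece short reads together differently, some yielding complete but duplicated transcript sets, others lean but fragmented ones. In model species like mine, RSEM-EVAL favors the former and TransRate the latter, giving almost opposite rankings on average. A Trans-ABySS win could therefore mostly reflect which software we installed. Not every lab sees the same thing, and the scores can agree, so I'll check by scoring all three both ways. If the orders conflict, I'll count full-length genes, assess redundancy on its own, and keep the assembly whose balance suits our work.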